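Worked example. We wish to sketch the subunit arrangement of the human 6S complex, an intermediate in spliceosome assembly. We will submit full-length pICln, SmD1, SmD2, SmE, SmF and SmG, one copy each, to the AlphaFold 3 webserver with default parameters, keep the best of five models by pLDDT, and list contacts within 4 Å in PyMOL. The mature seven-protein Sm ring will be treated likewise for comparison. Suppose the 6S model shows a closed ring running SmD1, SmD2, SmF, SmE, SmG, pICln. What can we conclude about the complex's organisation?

Let's draw the mature ring first: SmD1, SmD2, SmF, SmE, SmG, SmD3, SmB, and back to SmD1. Beside it we draw our 6S model. The five shared subunits keep their order, and pICln sits where SmD3 and SmB would go.

Could the program have closed a ring simply because we handed it six chains? For that to mislead us, one or both pICln interfaces would have to be spurious. But pICln is an established assembly chaperone that joins SmD1–SmD2 and SmF–SmE–SmG, and this order matches the known 6S architecture. We can check for low interchain predicted aligned error at both junctions, since pLDDT mainly reports local confidence. Related structures were probably in the training data, so the agreement isn't independent confirmation, but it is a sound basis for a sketch.

Could the flexible tails distort our contact list? The acidic regions of pICln and the basic tail of SmD1 may land within 4 Å of something almost arbitrarily. That could add individual contacts, so we leave out low-confidence residues, but it won't reorder the folded cores.

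We can conclude that the model supports a closed six-membered ring, with pICln bridging SmD1 and SmG and holding the five Sm proteins in their mature order. It acts as a placeholder for SmD3–SmB and must leave before the Sm core can be completed on snRNA, consistent with its role in preventing premature RNA binding. We can draw that arrangement confidently, labelling the atomic contacts as predicted.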